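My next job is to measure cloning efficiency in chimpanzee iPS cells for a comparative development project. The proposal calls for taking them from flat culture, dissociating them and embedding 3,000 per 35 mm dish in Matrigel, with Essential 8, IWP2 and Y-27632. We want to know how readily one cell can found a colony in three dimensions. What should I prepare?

The medium needs my attention first. Human formative pluripotent stem cell-like cells die at this density in Matrigel despite Y-27632, and albumin raises their survival to approximately what CloneR achieves. If my cells behave similarly, I could blame the species for a shortcoming of the medium. Mine are chimpanzee cells fresh from flat culture, and results vary between labs even with human cells, so I need a direct comparison.

I'll dissolve 100 mg human serum albumin in 10 mL complete Essential 8, filter-sterilise it, and add Y-27632 to 10 µM and IWP2 to 2 µM. A second batch will lack only the albumin.

For three dishes per batch, I'll mix 3,000 cells in 100 µL with 100 µL Matrigel, allow 30–60 minutes at 37°C, and cover with 3 mL of matching medium. All supplements stay until day 5, when efficiency is 100 × colonies / 3,000.

Should both groups struggle, I'll try 10% CloneR and review dissociation, density and Matrigel lot. I'll order albumin now and make this comparison my first run.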